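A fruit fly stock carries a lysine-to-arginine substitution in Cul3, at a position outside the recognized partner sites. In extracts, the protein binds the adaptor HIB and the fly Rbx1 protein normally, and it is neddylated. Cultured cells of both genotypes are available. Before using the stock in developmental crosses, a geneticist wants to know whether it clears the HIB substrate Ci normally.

At steady state, Ci abundance is roughly synthesis/(b + a × r × t), where b represents other decay routes, a assembled ligase, r substrate recruitment and t ubiquitin transfer. The extracts address a. Limited evidence suggests that even conservative, remote cullin substitutions can shrink r.

Therefore, estimate r as Ci recovered per HIB pulled down with each cullin present, equalizing inputs by brief proteasome inhibition. Next, lower a by depleting Cul3 and HIB separately. If r is already near zero, Ci will barely move in variant cells while rising in wild-type cells.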